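In XY Znrf3-null mouse gonads on C57BL/6J, supporting-like cells (SLCs) are greatly expanded and feminised at E12.5–14.5. These Pax8-expressing cells, normally found near the rete, express more Foxl2 than they do in wild-type testes. Counting Foxl2-positive cells as granulosa cells in these sex-reversing gonads therefore risks overstating granulosa differentiation.

The obvious filters may not solve this. Requiring cells to be Sox9-negative might remove some SLCs, but how many is not established. Excluding the rete may leave others behind, since Pax8 RNA also rises at the ovotestis poles, although that signal could come from other cell types. Excluding only bright Pax8 cells misses the ones that matter, because the most granulosa-like, Foxl2-rich SLCs express the least Pax8, in both these mutants and normal XX gonads.

A likely explanation for the expansion is that raised WNT signalling diverts precursors and pre-Sertoli cells into SLCs. Alternatively, the Pax8-low cells could be immature granulosa cells, in which case discarding them would undercount that lineage. Reporting them separately works either way.

Foxl2 staining against a matched XY control is still enough to show feminisation. The usual count also holds if you report it simply as Foxl2-positive cells, or use it to show that Foxl2-positive granulosa cells are scarce, since SLCs can only inflate it.

Match XX and XY controls by stage and strain. Cells co-expressing testis and ovary genes are more frequent in the mutants, but they also occur in normal C57BL/6J testes at E12.5, becoming negligible by E14.5. RNAscope for Sox9/Fst or Col18a1/Sulf1 is one way to see them in E12.5 mutants.

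When you need granulosa numbers in this mutant, expect extra SLCs and check how much they could affect your count. Run the same check in other strains and other sex-reversal or high-WNT models, where the expansion is not established. Perform Foxl2/Pax8/Sox9 RNAscope on a few mutant and control gonads, and confirm that weak Pax8 registers above negative-control background. Then count how many of the cells you would call granulosa carry Pax8. This counts ambiguous cells rather than confirmed SLCs, because other cell types express Pax8 and the faintest SLCs may be missed.

If they are too few to change your conclusion, keep the usual count. Otherwise, first try co-staining all your samples, reporting Foxl2-positive cells with and without Pax8 separately. Either way, call stained counts marker-defined. Where the claim depends on cell type, one way to estimate proportions is to sequence single cells from individual gonads and cluster them with matched controls.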